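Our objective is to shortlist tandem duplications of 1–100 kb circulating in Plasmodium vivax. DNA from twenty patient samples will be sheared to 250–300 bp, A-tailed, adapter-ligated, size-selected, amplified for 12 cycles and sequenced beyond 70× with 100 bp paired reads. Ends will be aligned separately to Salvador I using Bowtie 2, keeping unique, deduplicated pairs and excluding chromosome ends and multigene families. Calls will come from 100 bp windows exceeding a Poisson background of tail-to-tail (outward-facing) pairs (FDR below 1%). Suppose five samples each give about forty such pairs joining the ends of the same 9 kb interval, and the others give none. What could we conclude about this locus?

An outward-facing pair tells me that a fragment joins sequence from the end of a reference interval to sequence from its beginning, as happens at a head-to-tail duplication junction. At 70× with 200 bases read per pair, I expect about 0.35 fragments to start per base. A junction can fall in roughly 50–100 unsequenced bases, plus a little tolerated read overlap, giving roughly 20–40 pairs, or more at higher coverage. Forty is therefore about right for a junction carried by most parasites in a sample.

Could library preparation produce this without a duplication? Ligation or PCR chimeras can give outward pairs, but A-tailing suppresses fragment joining, and the remainder should be scattered. Even if the background is lumpier than Poisson, I cannot see it placing forty deduplicated pairs between the same two sites 9 kb apart in five samples and none in fifteen.

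I also wonder about mismapped repeats or an error in Salvador I. Unique alignment and the exclusions remove most repeat problems, and a reference error should appear in nearly every sample at this depth. The fifteen clean negatives point to a real difference between isolates. An excised circle could give the same junction, but one recurring at about chromosomal abundance is much less likely than a tandem copy.

I would shortlist this as a strongly supported tandem duplication of about 9 kb, polymorphic among these infections and detected in five of twenty. The others lack that junction at appreciable frequency, though minor clones could be missed. Read depth, roughly doubled for a clonal two-copy carrier, would give copy number, and junction PCR with sequencing would confirm the breakpoint. The pairs alone would not establish a single origin or any selective advantage.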